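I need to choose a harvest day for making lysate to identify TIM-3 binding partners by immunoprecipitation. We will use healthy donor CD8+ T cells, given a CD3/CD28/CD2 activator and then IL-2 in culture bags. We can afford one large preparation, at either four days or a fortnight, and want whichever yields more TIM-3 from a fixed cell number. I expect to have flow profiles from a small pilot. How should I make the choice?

Base it on total TIM-3 per cell, because lysis releases internal protein too. Your flow profiles should favor the early harvest, as surface TIM-3 falls over this period. Yet total protein relative to actin rises markedly, and a larger share is inside the late cells. Choosing the brightest sample could therefore cost you the richer lysate.

1. At both pilot harvests, count and divide each donor's cells.
2. Run the surface stain on one part, recording forward scatter to follow size.
3. Lyse the remainder and immunoblot equal cell equivalents with D5D5R, keeping both days on one membrane and the bands unsaturated.
4. Tabulate surface signal, TIM-3 band per cell and TIM-3 band per β-actin separately.

The per-cell column matters most. If the late sample leads only after division by actin, its advantage comes from normalization and will put no extra protein in your tube. Schedule the large preparation for the day with more total TIM-3 per cell, even if those cells look dimmer by flow.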